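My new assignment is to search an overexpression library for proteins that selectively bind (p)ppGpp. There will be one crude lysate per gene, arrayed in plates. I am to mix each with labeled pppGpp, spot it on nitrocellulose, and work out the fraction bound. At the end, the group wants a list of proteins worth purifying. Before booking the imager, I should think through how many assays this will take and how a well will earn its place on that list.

I should book time for two complete screens, both with about 0.2 nM ³²P-pppGpp and one also containing 100 µM unlabeled GTP. Saving GTP for the hits would be cheaper, but a true target can land just below the plain cutoff and near the top with competitor, while many other hits drop away.

For each plate and condition, I'll calculate Z as the well's fraction bound minus the plate mean, divided by the plate standard deviation. A score above 2.5 in either pass earns a place on the list.

Why would a competitor reveal a binder? The likely reason is that GTP strips probe from host and overexpressed proteins that bind both nucleotides, leaving a lower, tighter background. That hasn't been established. Ordinary variation between runs could also lift a borderline well, in which case a plain repeat might find it too. The gain is also known for only one target, PurR.

Neither explanation would justify relying on one plain pass, so my plan stands. I'll screen both ways and confirm candidates with binding curves on purified protein.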